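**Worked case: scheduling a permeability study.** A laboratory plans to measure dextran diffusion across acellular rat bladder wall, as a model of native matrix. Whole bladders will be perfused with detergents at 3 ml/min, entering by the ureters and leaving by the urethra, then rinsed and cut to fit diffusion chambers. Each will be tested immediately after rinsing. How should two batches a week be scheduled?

Deterioration in storage is the customary concern, but no scaffold here will be stored.

More consequential are the hours spent driving liquid through a pliable reservoir with a constricted outflow. The reservoir distends, which probably injures its wall and allows freed debris to lodge there again. Rat bladders emptying through the urethra emerge thinned, depleted of collagen and glycosaminoglycan, and carrying extra DNA. Since flux depends on thickness and composition, every batch would be likely to overstate the permeability of native matrix.

Each run should therefore begin with removal of the apex, so that the bladder drains without filling. On Monday and Thursday mornings, make the cut and start six hours of 1% Triton X-100, one of water and two of 1% SDS. Assign someone to watch for swelling and enlarge the outlet as needed. The 24-hour rinses finish on Tuesday and Friday evenings, when the freely drained walls can be mounted.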